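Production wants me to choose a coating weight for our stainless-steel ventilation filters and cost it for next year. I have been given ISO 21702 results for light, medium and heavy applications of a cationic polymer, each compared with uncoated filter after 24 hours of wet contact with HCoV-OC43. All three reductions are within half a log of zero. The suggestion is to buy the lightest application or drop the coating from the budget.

I cannot calculate cost per log until I know what these reductions measure. Each is an improvement over steel, and wet steel filter can by itself deplete recoverable OC43 by four log or more in a day. That could push every specimen towards the detection limit and flatten a real dose response.

I will request raw titres and a repeat that includes three empty plastic dishes, matched for inoculum, film, time and recovery. With mean log titres for time zero (U₀), plastic (P), uncoated (U) and coated (C), I can separate decay, U₀ − P, from the steel's contribution, P − U. The precedent is only one filter material, so ours needs measuring.

If steel contributes heavily, I will have all three weights, bare steel and plastic retested using 75 µL dried in the cabinet for about three hours, with 2.5 cm squares. Once U sits near P, I can compare prices against U − C for that exposure.

I will keep the wet results in the recommendation, because an active coating may still add nothing to a filter that stays wet. The budget line remains provisional until then.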